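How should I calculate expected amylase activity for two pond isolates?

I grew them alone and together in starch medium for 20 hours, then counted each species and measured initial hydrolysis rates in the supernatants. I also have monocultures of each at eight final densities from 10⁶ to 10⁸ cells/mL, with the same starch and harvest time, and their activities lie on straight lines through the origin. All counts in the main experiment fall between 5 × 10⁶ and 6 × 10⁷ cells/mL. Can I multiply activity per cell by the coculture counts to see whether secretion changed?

Yes, you can. That calculation becomes misleading when accumulated enzyme approaches a plateau as density rises. Output per cell then depends on population size, and a change in growth looks like a change in secretion. Your monocultures show proportional output for both species, under matching conditions, over a range containing every count you need. Per-cell scaling is therefore the right model.

1. Take the slope of each activity-versus-density line as that species' activity per cell, and call the slopes a₁ and a₂. Using the whole line is more precise than dividing one rate by one count. Keep working with initial rates, because percentages of starch consumed are not additive.

2. If you have not already done so, combine equal volumes of the two monoculture supernatants. The blend should give the average of their separate rates. Synergy between the enzymes, or destruction of one by the other supernatant, would invalidate an additive expectation.

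3. Calculate P = a₁n₁ + a₂n₂, where n₁ and n₂ are the coculture densities. This is the activity expected if the isolates affect only each other's growth.

4. Repeat the calculation with the monoculture densities from your main experiment to get the baseline S. It should agree, within error, with the sum of those two measured monoculture rates.

5. Call the observed coculture rate O. Report P − S as the effect of altered population sizes and O − P as the apparent change in secretion. Give both, since fewer cells and greater secretion could offset one another.

6. Carry the uncertainty in slopes, counts and rates through to both differences, for example by resampling your independent cultures and repeating the calculation.

If the interval for O − P includes zero, growth is sufficient to explain your measurement. If it clearly excludes zero, altered secretion is a reasonable inference, although demonstrating regulation would take a direct measurement of expression.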